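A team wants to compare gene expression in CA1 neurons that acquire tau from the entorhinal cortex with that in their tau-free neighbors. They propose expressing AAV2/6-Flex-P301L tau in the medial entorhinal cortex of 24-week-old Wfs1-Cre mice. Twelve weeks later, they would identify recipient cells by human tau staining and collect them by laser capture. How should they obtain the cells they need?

Hippocampal labeling reflects which neurons express the vector and where their axons end. Expression requires both Cre and exposure to virus, so needle position matters along with genotype. At AP −4.85 and ML +3.45 mm, DV −3.7 yields dentate tau and weaker CA1 labeling, while −3.3 yields strong CA1 labeling and a mostly spared dentate. It follows that the team should use −3.3, delivering 700 nl at about 3.3 × 10^11 genome copies/ml.

Next, stained CA1 cells comprise recipients plus direct expressers, since CA1 also makes Cre. Dividing human MAPT mRNA-positive cells by tau-positive cells estimates the second group's share. About 0.05, with clear hybridization at the injection site, supports transfer for most.

Both points call for a small two-depth pilot with a reporter, in situ hybridization, and HT7, Wfs1 and reelin staining.

Can the team count on −3.3 succeeding? No. The preference holds at four weeks, but its persistence to twelve remains an open question. They should read the pilot at both times, and commit to twelve weeks only if CA1 stays labeled, the dentate largely clear and direct expression uncommon.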